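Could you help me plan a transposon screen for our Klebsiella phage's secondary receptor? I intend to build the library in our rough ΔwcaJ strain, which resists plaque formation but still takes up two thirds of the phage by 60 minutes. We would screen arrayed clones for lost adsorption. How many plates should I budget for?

Establish that there is a second receptor to find before ordering plates. Your background may still make long capsular chains, in which case the screen could simply return polysaccharide genes.

First, measure 10-minute and 60-minute adsorption for wild type, ΔwcaJ and another rough transferase mutant at equal densities. Next, examine their extracted polysaccharides by SDS-PAGE with alcian blue. Postpone the library if only strains with high-molecular-weight material bind. Proceed if a mutant lacking it still adsorbs. This behaviour has not appeared consistently across laboratories, so your strain needs its own check.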